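How can a reaction seem to work and give you the wrong molecule? Consider a maleimide dye intended for a protein's cysteine. If that cysteine is tied up in a disulfide, long incubation puts dye on amines instead. The protein glows, and can even respond in a binding assay.

Or join two amino esters through a sulfamide by heating with excess base. You can get a mixture of stereoisomers, probably because the base also removes and replaces protons at the stereocentres. Their masses are identical. Both treatments reach extra groups, and both by-products pass a casual inspection.

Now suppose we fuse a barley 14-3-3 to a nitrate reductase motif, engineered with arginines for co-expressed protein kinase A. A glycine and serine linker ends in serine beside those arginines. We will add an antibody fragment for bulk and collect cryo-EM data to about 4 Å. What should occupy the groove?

The intended motif is a reasonable first guess. But our kinase, like the dye or base, has other targets, and our map, like fluorescence or mass, barely distinguishes the products. We could credit the motif with the linker's density.

In crystals, on limited evidence, this kinase apparently phosphorylates a linker serine preceding the arginines, and 14-3-3 binds it in reverse. Suspect the same here. Trace from the conserved C-terminal tryptophan, count residues to the phosphate, and fit both directions. Then replace the linker serines with glycine, which should change the density if the linker was bound.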